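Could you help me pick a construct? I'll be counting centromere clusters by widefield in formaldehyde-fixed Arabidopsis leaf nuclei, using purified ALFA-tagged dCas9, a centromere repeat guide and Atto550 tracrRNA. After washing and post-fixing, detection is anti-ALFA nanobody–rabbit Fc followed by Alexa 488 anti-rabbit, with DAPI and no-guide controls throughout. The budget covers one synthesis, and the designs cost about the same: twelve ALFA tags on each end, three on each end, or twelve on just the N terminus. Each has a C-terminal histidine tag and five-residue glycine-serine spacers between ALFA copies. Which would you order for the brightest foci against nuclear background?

The protein first has to be made intact. Each ALFA copy with its spacer adds about eighteen residues, so twelve add roughly 26 kDa to a 160 kDa protein, and twenty-four add over 50 kDa. Long repeats can recombine in the plasmid or be clipped during expression. The C-terminal histidine tag excludes prematurely terminated chains, but molecules clipped at the N terminus will still purify and compete for centromeres with fewer tags. A cut within a C-terminal array removes the purification handle and costs yield. Twelve on each end is exposed to both losses.

Next, the protein must load its guide, enter fixed chromatin and bind. Cas9 generally tolerates terminal fusions, although two long helical tails raise the risk of aggregation and sticking. Protein stranded elsewhere in the nucleus carries as many tags as protein on target, so extra copies cannot improve contrast against that background. They do help against autofluorescence, stray antibody and camera noise, which gives a reason to go beyond six tags. Your no-guide control and Atto550 channel already help distinguish sticking, failed targeting and poor antibody detection.

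Post-fixing should hold the bound complex in place, and ALFA has no lysines and tolerates formaldehyde well, so epitope loss is a minor concern. The antibodies arrive afterwards, so their bulk cannot obstruct DNA binding. They can obstruct each other, however. Neighbouring tags are only a few nanometres apart, one bivalent nanobody–Fc can occupy two, and the secondary antibodies are larger still. Brightness will probably rise less than proportionally with copy number, particularly inside compact chromocentres. Three tags might hold only one or two nanobody–Fc molecules, whereas twelve offer room for several. Twenty-four might add some signal, but with the greatest risk of a poor preparation and no second synthesis to recover from it.

I would order twelve tags on just the N terminus. The ranking is a judgement, but that design should give more signal than the two short arrays while avoiding the burden of a second long one.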